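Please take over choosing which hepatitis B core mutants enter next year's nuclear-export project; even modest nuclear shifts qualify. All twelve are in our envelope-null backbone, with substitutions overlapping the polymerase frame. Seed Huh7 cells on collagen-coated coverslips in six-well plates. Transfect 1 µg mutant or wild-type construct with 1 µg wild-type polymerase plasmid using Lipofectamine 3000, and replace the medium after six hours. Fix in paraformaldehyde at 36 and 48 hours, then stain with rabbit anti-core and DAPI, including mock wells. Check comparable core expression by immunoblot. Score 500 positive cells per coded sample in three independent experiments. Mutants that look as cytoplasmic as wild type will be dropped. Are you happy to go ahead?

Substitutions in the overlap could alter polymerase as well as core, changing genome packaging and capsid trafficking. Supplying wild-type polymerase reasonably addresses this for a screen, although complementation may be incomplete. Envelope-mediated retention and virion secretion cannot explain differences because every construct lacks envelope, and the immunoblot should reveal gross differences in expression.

What remains untested is the assumption that the helper restores polymerase without affecting where core sits. Generous dosing is tempting, but a capsid needs only about one polymerase for its 240 core subunits, so equal plasmid masses may supply a large surplus. Because polymerase initiates packaging in the cytoplasm, that surplus could retain core that would otherwise reach the nucleus. How strongly is uncertain, and this mechanism is only a plausible one.

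Giving wild type the same dose does not cancel the risk, since pushing both towards the cytoplasm shrinks the very difference being scored. Total expression could look equal, and every repeat would share the bias. Modestly nuclear mutants would be the likeliest to be discarded wrongly.

The screen should therefore start with much less polymerase plasmid, about 150 ng per 1 µg of mutant or wild-type construct, with empty vector keeping total DNA at 2 µg. Any mutant that still looks cytoplasmic should be retested beside wild type without helper before it is dropped.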